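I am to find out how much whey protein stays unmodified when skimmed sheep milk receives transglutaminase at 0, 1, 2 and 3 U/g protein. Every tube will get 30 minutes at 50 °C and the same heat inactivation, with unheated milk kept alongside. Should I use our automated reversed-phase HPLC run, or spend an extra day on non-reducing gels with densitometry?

Heat damage comes to mind first, but the zero-dose tube is heated like the rest, so I can account for it. What bothers me more is measuring leftover substrate among its reaction products, since whatever travels with it gets counted under its name. I remember that on blots for glutamate chains added to tubulin, another modified protein runs between the two tubulins. Lumping them together makes defective enzyme mutants look active.

My equivalent of that crowded region would be the whey peak window. If cross-linked protein falls inside it, I could wrongly report that the enzyme spares whey.

With cow's milk, this enzyme can enlarge whey peaks while depleting the monomers, probably because its products co-elute. I can only suspect that in sheep milk, but undiminished peaks would need a different separation to confirm them anyway. I will take the extra day, run 4–20% non-reducing SDS-PAGE with milk protein standards, and look for whey monomers fading with dose. Any percentage I report will come from calibrated band intensities relative to the heated zero-dose tube.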